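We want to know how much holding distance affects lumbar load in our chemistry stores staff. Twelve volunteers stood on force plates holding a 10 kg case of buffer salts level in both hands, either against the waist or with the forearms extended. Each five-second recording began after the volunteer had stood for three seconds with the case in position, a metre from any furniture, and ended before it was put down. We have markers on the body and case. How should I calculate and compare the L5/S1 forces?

Most people would calculate the hand forces from the case's mass and split them equally, and that is the right choice here. It becomes unreliable around pickup and placement, when a surface shares the weight and modelled spinal peaks can be inflated and mistimed. Your recordings begin and end with the case supported entirely by the hands, so they contain no such transfer.

1. Filter the marker and force plate signals consistently, scale the body model to each volunteer, and calculate the joint angles.

2. Locate the case's centre of mass from its markers, and differentiate its position twice to obtain the acceleration a.

3. Apply F = −(m/2)(a − g) at each grip, with m = 10 kg and g the downward gravity vector. A motionless case gives about 49 N downwards per hand. Do not also attach its mass to the model, which would count it twice.

4. Add the measured ground reactions, run inverse dynamics, and estimate muscle forces and the L5/S1 joint reaction as you normally would.

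5. Make the routine check on the vertical pelvis residual, the extra force needed to balance the simulation. Its peak should be below 5% of peak net external force, and its RMS below 5% of RMS net external force. Experience with modelled hand forces varies among labs, so this is how you confirm that they suit your setup.

6. Use all five seconds of each recording to obtain the mean and maximum load. The beginning and end deserve the same confidence as the middle, and instrumented handles are unnecessary.

7. Calculate the difference between the two positions for each volunteer, and report the average difference with its confidence interval.

Describe the results as simulated loads during symmetric holding, and state whether you are reporting the resultant force or its compressive component.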